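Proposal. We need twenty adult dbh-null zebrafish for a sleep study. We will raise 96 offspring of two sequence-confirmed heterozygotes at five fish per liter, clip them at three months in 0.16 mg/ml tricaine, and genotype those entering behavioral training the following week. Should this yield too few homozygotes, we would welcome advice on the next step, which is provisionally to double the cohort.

Review. A shortage usually raises doubts about the parents, but both have been sequenced.

My concern is that the animals pass through a standard procedure before anyone knows which are mutants. When a minority cannot withstand what the rest can, it disappears amid mostly normal recoveries, and scaling up only repeats the loss. Here the minority is the 24 or so expected homozygotes, and the procedure is anesthesia. You could lose them at clipping and then blame poor viability.

Adult dbh homozygotes often die after 0.16 mg/ml tricaine but survive 0.08 mg/ml. The evidence is one laboratory's experience, and the reason is unknown. Lower the dose before enlarging the cohort, and do so from the very first fish, without waiting for a shortage.

Please specify a buffered bath of 4 ml of 4 mg/ml stock in 196 ml of system water. Anesthetize fish singly, allow for slower induction, and never strengthen the bath for stragglers. Return each to fresh water at once, and recheck it that day and the next morning. Genotype any casualties too, because deaths clustered among homozygotes would point to the procedure.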